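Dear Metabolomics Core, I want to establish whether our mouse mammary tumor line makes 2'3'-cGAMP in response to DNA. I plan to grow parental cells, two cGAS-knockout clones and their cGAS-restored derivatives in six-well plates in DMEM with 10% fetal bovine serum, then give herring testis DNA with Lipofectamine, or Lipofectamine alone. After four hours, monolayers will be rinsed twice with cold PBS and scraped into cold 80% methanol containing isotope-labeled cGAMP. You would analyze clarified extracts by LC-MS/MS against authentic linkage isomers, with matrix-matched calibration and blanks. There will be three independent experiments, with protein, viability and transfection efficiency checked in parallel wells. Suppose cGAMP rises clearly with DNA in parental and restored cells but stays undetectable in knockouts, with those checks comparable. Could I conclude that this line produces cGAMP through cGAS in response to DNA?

The conclusion rests first on whether the peak really is 2'3'-cGAMP. Other linkage isomers share its mass and some fragments, so mass alone would leave room for doubt. Comparison with authentic isomers addresses that, while the labeled standard and matrix-matched calibration account for extraction losses and ion suppression. Recovery of that standard from knockout extracts also shows that an absent peak is not simply an analytical failure.

Could the signal come from something other than the cells responding to DNA? Lipofectamine might stress mitochondria, and tumor cells can have basal cGAS activity from micronuclei, but the reagent-only condition covers both. Contamination of the DNA preparation would be an unconvincing explanation, because the knockouts receive the same material and show nothing. A clonal defect unrelated to cGAS is also unlikely when two clones lose the response, restoration brings it back, and transfection and viability are comparable. Restored cells might overexpress the enzyme, but the parental response establishes that endogenous levels suffice.

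I also think about export and degradation. Mammary tumor cells can release cGAMP, and ENPP1 on their surface or in serum can destroy it outside the cell. Rinsing discards that pool, so you may underestimate total production. This would complicate a negative result, but it cannot reasonably explain a clear intracellular rise that tracks with cGAS. Four hours is a sensible interval for accumulation, and cold methanol should stop turnover promptly. Whether STING or interferon signaling works in this line is a separate matter, since you are measuring the enzyme's product directly and claiming nothing downstream.

Yes, given the results you describe, I would conclude that this line produces 2'3'-cGAMP through cGAS in response to transfected DNA, and I would go ahead as planned. I am highly confident that the risk of a misleading result is small, because chemical identification, genetic loss and restoration would all support the same explanation, and none of the alternatives fits that whole pattern.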